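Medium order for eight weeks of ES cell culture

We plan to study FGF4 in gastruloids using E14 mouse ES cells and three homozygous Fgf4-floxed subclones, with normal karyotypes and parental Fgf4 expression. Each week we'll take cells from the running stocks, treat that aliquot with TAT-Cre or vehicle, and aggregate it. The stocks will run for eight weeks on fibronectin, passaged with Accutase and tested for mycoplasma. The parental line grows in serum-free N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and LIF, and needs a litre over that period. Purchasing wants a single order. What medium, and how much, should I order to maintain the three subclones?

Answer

The amount depends on whether the subclones need anything the parent doesn't. Cells lacking Fgf4 might raise questions about supplements, but your running stocks never lack it. Their floxed alleles express normally, and only the aliquot you remove sees TAT-Cre, so neither the deletion nor any Cre toxicity carries into the following week. For maintenance purposes, these are three more E14 lines.

PD0325901 deserves a closer look, because it blocks the ERK pathway through which FGF4 largely acts. That would spoil a comparison made in the maintenance medium, but gastruloids are aggregated after the inhibitor has been washed away. In the stocks, blocking that signal helps hold the cells naive, and it also makes added FGF4 pointless.

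Prolonged MEK inhibition also lowers DNA methylation, and can erode imprints and favour chromosomal abnormalities. Some drift over eight weeks is therefore possible. However, you are starting with normal karyotypes, you aren't studying imprinting or making mice, and each deleted sample has a vehicle control from the same stock on the same day. With three subclones as well, drift is unlikely to pass for an Fgf4 phenotype. Switching to serum or less inhibitor would change the starting state of your gastruloids for little gain.

That leaves consumption. Fibronectin and Accutase introduce no feeders or extra medium requirement, and the weekly aliquots can come from cells you would otherwise discard at passage. Subclones may grow at slightly different rates, but you will absorb that in the split ratio, while the volume used follows dish size and feeding schedule. At the same culture scale, each should use about what the parent does.

Order three litres of the same N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and LIF for the subclones, making four litres if the parental supply goes on this order. I'm confident that will suit them. Since it arrives all at once, keep the supplements frozen and make up complete medium in small batches.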